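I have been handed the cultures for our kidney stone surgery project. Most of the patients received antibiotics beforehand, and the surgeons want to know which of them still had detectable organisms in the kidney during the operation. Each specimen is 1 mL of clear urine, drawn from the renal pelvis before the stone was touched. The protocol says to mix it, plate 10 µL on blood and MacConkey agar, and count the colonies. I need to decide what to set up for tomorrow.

My first thought is whether I need to book the bead beater. I would if I were culturing the stones themselves. After antibiotics, their counts can be barely detectable, and a quick hand grind probably leaves enough organisms inside the fragments to make some positives look negative.

But these specimens are clear urine. There is no mineral to break open and nothing for a grinder to leave behind. The organisms I am being asked about are already in the liquid, so beating would offer no release from stone and could damage some cells.

I will follow the protocol as written. I will process the tubes promptly, mix each one, plate 10 µL on both agars and incubate under our usual conditions. Colonies multiplied by 100 will give colony-forming units per mL, and I will identify whatever grows.

Empty plates will go down as no growth detected at a limit of 100 per mL, with the antibiotic exposure noted. I will label the results as pelvic urine cultures so that nobody reads them as stone cultures.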